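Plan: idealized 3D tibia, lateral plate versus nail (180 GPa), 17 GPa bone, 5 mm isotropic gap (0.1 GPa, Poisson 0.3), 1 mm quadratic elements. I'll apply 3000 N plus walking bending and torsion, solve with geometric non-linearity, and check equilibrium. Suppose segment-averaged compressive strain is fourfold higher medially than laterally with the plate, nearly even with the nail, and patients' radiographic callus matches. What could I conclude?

Your strain readout is essentially local gap closure divided by gap height. A stiff lateral plate holds the near cortex apart and pulls the bending axis towards itself, so closure increases towards the medial side. A central nail shares the load more symmetrically, giving fairly even compression where axial loading dominates. Your supposed result is what those mechanics predict.

Could the representation of the gap create that pattern instead? You have about five quadratic elements across it, a Poisson ratio well clear of volumetric locking, and segment averages that suppress edge peaks. Isotropic tissue has no preferred direction to impose. Mesh or material choices could shift the magnitudes and the exact ratio, but they would have to generate a fourfold, one-sided error in the plated model alone to explain the contrast. That is implausible. If fixation had no effect, the same gap under the same loads would give similar distributions with both implants.

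The radiographs respond to something different, namely projected mineralised tissue. If strain did not guide callus at all, you might still see less beside a plate, because it can obscure callus, occupy its space or disturb the periosteum. That contribution could be appreciable, especially after open plating. However, a clear anteroposterior view shows both cortices, and the medial tibia has poorer soft-tissue cover, so abundant medial callus is not simply explained by a better local blood supply. These effects limit causal proof without undermining the calculation.

You could reasonably conclude that fixation geometry produces asymmetric gap strain with the lateral plate and nearly uniform strain with the nail, and that the matching callus supports strain as a contributor to where bone forms. The fourfold figure belongs to this idealised geometry, loading and tissue stiffness, so it should not be treated as a patient-specific value or a prediction of fourfold more callus.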